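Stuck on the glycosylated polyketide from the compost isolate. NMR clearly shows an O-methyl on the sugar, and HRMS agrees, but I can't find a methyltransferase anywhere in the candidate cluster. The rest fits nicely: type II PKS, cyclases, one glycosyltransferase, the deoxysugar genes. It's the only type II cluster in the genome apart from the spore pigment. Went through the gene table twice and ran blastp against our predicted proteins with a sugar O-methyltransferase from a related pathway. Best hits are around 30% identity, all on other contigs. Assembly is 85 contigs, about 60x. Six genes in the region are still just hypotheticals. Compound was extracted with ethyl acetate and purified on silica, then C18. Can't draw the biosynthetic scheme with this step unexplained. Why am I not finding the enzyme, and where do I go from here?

My best bet is that the enzyme is one of the six hypotheticals. Sugar O-methyltransferases fall into several families with little sequence similarity, so your single blastp query could easily have missed it. Put all six through InterProScan, then HHpred or Foldseek with predicted structures, looking for a SAM-dependent methyltransferase fold. Also search with both TylF and TylE types and recheck the annotated sugar genes for a wrong label.

The next possibility is that you're only seeing part of the cluster. With 85 contigs it could be split, or the gene could lie just beyond the antiSMASH boundary. Checking the distance to the contig ends takes a minute, so do that first and read 10 to 20 kb either side. If the cluster reaches an end, those 30% hits become interesting, especially any near another contig end or beside sugar genes. You can test a join in Bandage and confirm it by PCR.

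Third, the gene may be missing from the annotation, in which case searching predicted proteins couldn't find it. Running tblastn against the assembly and blastx on gaps over about 500 bp between coding sequences will cover that. Include gaps holding only a tRNA, because Prokka by default drops coding sequences that overlap a predicted RNA, even on the opposite strand. If you gave antiSMASH a Prokka annotation, rerun it on the unannotated FASTA and see whether a new gene appears.

If all of that comes up empty, the enzyme is probably encoded elsewhere, as happens with some sugar tailoring steps. An identity of 30% neither establishes nor excludes a candidate, so rank the hits by coverage and neighbourhood, and use cblaster to see whether their homologues accompany similar clusters in other genomes. An artefact is unlikely, since this workup shouldn't methylate an ordinary sugar hydroxyl, and LC-MS of fresh extract prepared without methanol would settle it.

To test the best candidate, you can knock it out and look for a product 14.016 Da lighter, or assay the recombinant protein with SAM and the desmethyl compound, which may already be a minor peak in your extracts. Meanwhile, you can draw the scheme with this step labelled as a putative O-methylation, enzyme unassigned, and state what you searched.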